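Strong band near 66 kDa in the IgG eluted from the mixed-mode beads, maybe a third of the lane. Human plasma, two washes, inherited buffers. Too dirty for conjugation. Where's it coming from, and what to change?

That's almost certainly albumin. Plasma has about four times as much albumin as IgG, and it binds mixed-mode ligands weakly, then comes off in the acid. Two washes may also leave some behind in trapped liquid.

Assuming your beads are MEP or similar, I'd make fresh buffers and change the washes first. Dilute the plasma fivefold in PBS, bind, then wash twice with PBS, twice with PBS containing 25 mM sodium caprylate, which displaces albumin, and once each with PBS and water. Use at least ten bead volumes each time, and move to a clean tube before eluting. Check the inherited recipes too, since high salt encourages albumin binding, and eluting at pH 3 strips off contaminants that pH 4 leaves behind. Try 50 mM acetate at pH 4. Concentrated MEP beads may need stronger acetate for a good yield, but that can release more albumin too. Beads vary, so if yield is low, compare 0.05 to 0.5 M and use the weakest that gives enough IgG.

Run the washes and eluate from a small trial on a gel. If albumin is still heavy in the second PBS wash, you were underwashing. If it fades and then reappears with caprylate, it was bound. Check that you aren't losing IgG there or in the water wash.

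Your existing eluate can be rescued by neutralising it and passing it over protein G, which is also the fallback if the beads can't get you above roughly 90% purity. Exchange into PBS afterwards, because Tris and glycine interfere with amine conjugation.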